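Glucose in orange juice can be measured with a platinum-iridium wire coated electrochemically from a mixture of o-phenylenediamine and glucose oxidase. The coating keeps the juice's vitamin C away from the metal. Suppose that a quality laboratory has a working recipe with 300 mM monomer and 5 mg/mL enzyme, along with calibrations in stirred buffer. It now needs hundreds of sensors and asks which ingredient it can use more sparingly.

The enzyme should be reduced first. With monomer held at 300 mM, about 1 mg/mL can give undiminished sensitivity. Diluting the monomer raises the enzyme-to-monomer ratio, yet it can leave far less active enzyme in the film and cut the glucose signal by tens of times. Vitamin C remains blocked, so a barrier test misses the loss. Findings vary between laboratories, so compare each cheaper recipe with the original on several wires. Choose the one with the lowest ascorbate current divided by glucose current at the concentrations in the juice as measured.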